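A cell can make a protein perfectly well and still fail to deliver it. I met this twice in today's reading. In isolated leaf cells kept dark, a protein bound for the chloroplast's internal membranes can stop in the surrounding fluid, probably because insertion needs a proton gradient generated by light. An observer would assign it the wrong home.

Then there's a fluorescent NADPH sensor, built from two parts and a long linker. It works when purified and is expressed in cells, yet doesn't accumulate in mitochondria despite the right address tag. A shorter linker fixes this, and nobody knows why. In neither case would measuring production reveal the fault.

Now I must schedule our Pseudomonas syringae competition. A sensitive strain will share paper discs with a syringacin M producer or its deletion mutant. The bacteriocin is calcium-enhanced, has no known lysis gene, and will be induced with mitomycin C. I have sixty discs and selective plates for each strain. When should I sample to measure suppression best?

This schedule also assumes that made means delivered. The bacteriocin is my cargo, the neighbouring cell its destination, and the producer's interior probably where it waits. I could spend all sixty discs timing an effect that never begins, and call the protein inactive.

Light and linkers offer no remedy here. The particular fact is that mitomycin C raises transcription without suppression, whereas drying releases syringacin M and the effect emerges during regrowth. So I'll drop the drug, grow the mixtures for 16 hours at 28°C, dry them at 33% humidity until hour 20, and transfer them unrinsed to fresh calcium overlay plates. I'll sacrifice discs at hours 16 and 20 to check for a roughly 100-fold fall in producers, and save most, including undried controls for both mixtures, for hour 48.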